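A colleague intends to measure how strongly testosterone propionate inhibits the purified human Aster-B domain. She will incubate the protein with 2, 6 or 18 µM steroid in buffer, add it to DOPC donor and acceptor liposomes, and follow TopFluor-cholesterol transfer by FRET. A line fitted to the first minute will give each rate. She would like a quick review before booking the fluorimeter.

The order of addition needs to change. Aster-B premixed with an excess of this steroid stalls and then speeds up sharply, and the stall lasts longer at higher doses. Her first-minute fits would therefore credit the compound with more inhibition than it sustains.

She should incubate the steroid with the liposomes for two minutes and start each reaction with protein. That nearly eliminates the delay. She also needs vehicle and protein-free samples with the same solvent content.

Readings should be taken every ten seconds for ten minutes or more, continuing for any sample that is still stalled or gaining speed. After dividing by the signal before protein addition, she should look at each complete curve. For curves that start promptly, inhibition is 1 − v(steroid)/v(vehicle), with v the initial slope less its protein-free counterpart. Any delayed curve gets two numbers: its steepest slope, and the time from protein addition to where that tangent meets the baseline.

She can book the instrument with protein added last, and should expect only partial inhibition even at 18 µM.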